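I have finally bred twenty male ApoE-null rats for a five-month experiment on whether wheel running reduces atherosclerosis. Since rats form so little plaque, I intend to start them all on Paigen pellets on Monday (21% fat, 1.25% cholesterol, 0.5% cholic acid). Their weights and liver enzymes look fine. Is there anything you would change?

Keep them on chow on Monday. Those pellets could kill all twenty within a fortnight, abruptly and probably from pulmonary edema, even though wild-type rats eat them for months. Chow alone gives mild aortic root lesions. If you need more, first try a lower-fat or cholate-free diet in a few knockouts for at least four weeks. Check breathing at least twice daily, euthanize any that struggle, and abandon the diet if lipids keep soaring or necropsy shows edema or emboli. Experience differs between labs, so verify survival in your colony before committing the rest.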